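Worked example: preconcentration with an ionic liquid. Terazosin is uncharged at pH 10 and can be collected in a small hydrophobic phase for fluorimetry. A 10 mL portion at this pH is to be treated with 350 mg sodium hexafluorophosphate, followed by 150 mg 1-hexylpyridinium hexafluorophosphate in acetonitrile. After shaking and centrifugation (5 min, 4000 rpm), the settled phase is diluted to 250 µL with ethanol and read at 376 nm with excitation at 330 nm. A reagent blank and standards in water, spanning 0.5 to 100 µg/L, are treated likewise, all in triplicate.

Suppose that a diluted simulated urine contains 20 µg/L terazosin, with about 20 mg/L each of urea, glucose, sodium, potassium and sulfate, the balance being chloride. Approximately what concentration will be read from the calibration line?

I start with 200 ng of terazosin in the 10 mL portion. At pH 10 it is neutral, and a few minutes at room temperature should cause no appreciable hydrolysis or reaction with dilute glucose or urea. It then divides between the water and the ionic liquid. Some stays dissolved, and some remains in droplets that fail to settle, but the standards suffer the same losses.

Could the matrix change that fraction, by salting out the drug or altering how much ionic liquid dissolves? A thousandfold excess sounds large, yet the sample salts total only about 1 to 2 mM. The added sodium hexafluorophosphate is about 210 mM, so it sets both the ionic strength and the common ion effect. I would need tens of millimolar extra salt or more before expecting a noticeable shift. Urea at roughly 0.3 mM and glucose at 0.1 mM are far too dilute to act as cosolvents.

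Next the settled phase is made up to 250 µL, giving at most 800 µg/L terazosin. Could anything travel with it and disturb the fluorescence? Urea, glucose and the inorganic ions mostly stay in the water, and none absorbs appreciably at 330 or 376 nm. Chloride quenches some fluorophores, but the trace carried over is too small to matter. Any background or quenching from the ionic liquid is shared by the standards.

Since sample and standards have essentially the same recovery and response, I expect the calibration line to give about 20 µg/L.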